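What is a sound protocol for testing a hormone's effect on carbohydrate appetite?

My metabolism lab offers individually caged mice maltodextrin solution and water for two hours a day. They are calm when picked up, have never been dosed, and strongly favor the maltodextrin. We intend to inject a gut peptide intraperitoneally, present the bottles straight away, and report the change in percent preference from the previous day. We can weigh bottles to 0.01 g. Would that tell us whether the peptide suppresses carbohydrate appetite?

Best answer: A quick before-and-after comparison could credit the peptide with suppressing appetite when the mice drank just as much maltodextrin as ever. An unfamiliar injection can itself send calm mice to the water bottle. Preference is 100 × maltodextrin / (maltodextrin + water), so with maltodextrin fixed at 1.5 mL, an extra half milliliter of water would pull a near-perfect score down to about 75%.

Once drinking is stable, budget roughly two weeks for the following.

1. Run three or four sessions without injections and log the two fluids separately. Put identical bottles on an empty cage and subtract their losses, because drip can rival true water intake.
2. Give an actual vehicle injection immediately before each session, on consecutive days, all the way to peptide day. This is the essential preparation. The extra drinking can recur with injections every second day, but tends to fade over several daily ones.
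3. Decide when to proceed from water consumed after injection. Aim for three sessions in succession with water and preference within the ranges from step 1, and add days if water stays up. Constant maltodextrin intake, constant total intake and normal drinking on a day off are not evidence of habituation.
4. Make those last vehicle sessions your baseline.
5. On the test day, randomize mice to peptide or vehicle and run them together.
6. Compare changes in each volume between groups before looking at preference. A fall in maltodextrin relative to vehicle supports an effect on intake, while a lower ratio alone does not. If water rises in all groups, habituate longer and repeat.

This advice rests on limited evidence from male mice drinking 10% sucrose, and the effect does not appear in every drinking test. Stress is the presumed cause, the benefit of daily spacing has not been separated from accumulated experience, and the three-session cutoff is a judgment call. Comparing your first vehicle session with step 1 will show how much it matters for maltodextrin.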